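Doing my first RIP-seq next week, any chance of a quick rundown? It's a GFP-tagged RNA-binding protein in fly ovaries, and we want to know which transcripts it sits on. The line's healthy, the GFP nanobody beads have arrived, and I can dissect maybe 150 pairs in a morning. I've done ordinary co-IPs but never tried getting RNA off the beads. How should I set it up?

Treat it as an RNase-free co-IP that ends with TRIzol on the beads. I would do native RIP with three biological replicates, each with an input sample and a parallel control expressing GFP alone, ideally in the same cells. Untagged flies are the next best control.

Feed females yeast for two days, keeping their ages matched. Start with 100 to 150 pairs per IP, dissecting into cold PBS and snap-freezing every 20 to 30 minutes. You can then bank material and process everything together.

Homogenise in 0.5 to 1 mL of 50 mM Tris pH 7.5, 150 mM NaCl, 2 mM MgCl2 and 0.5% NP-40, with fresh 1 mM DTT, protease inhibitors and about 100 U/mL RNase inhibitor. Clear twice at 16,000 g for 10 minutes at 4 °C, avoiding the lipid layer, and save 5 to 10% as input. Rotate with 25 µL of beads for one to two hours in the cold, then wash five times, changing tubes for the last wash. Avoid blocking with tRNA or other RNA, which can end up in your libraries.

Keep a tenth of the beads for a western and add TRIzol directly to the rest. Precipitate with GlycoBlue, treat with DNase and clean up. Expect nanograms, and possibly nothing measurable from the control, which you should sequence anyway. Use a low-input stranded kit with rRNA depletion that works in Drosophila, aim for 20 to 30 million reads, and call enrichment over both input and control with DESeq2. Fly 28S rRNA naturally splits in two, so a doublet near 18S does not mean degradation.

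Run one pilot first, checking protein recovery and a likely target by qPCR. If the RNA washes off, try crosslinking with 0.1 to 0.3% formaldehyde. If you need direct binding sites, move to CLIP.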